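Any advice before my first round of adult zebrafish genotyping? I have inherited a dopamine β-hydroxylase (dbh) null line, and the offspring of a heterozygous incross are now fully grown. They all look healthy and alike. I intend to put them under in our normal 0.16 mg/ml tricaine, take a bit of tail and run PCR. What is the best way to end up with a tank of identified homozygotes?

Best answer: Halve the tricaine to 0.08 mg/ml, starting with the very first fish. Adult dbh homozygotes often die after 0.16 mg/ml but survive the half dose. You cannot pick them out by eye, so waiting for trouble before lowering the dose costs you the animals you are after.

Mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Immerse fish singly, and clip once balance and the response to a gentle tail pinch are gone, with the gill covers still beating regularly. Induction may be slower, but don't strengthen the bath. Let any fish that stays responsive recover unclipped, and ask your veterinarian about an alternative.

Transfer each clipped fish immediately to fresh system water, flushing the gills if breathing falters. Watch until it swims normally, then look again later that day and the next morning.

This dose rests on one laboratory's experience, so genotype any casualties to check it. Keep your heterozygotes as breeding stock too, since homozygotes sometimes die during or shortly after mating.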